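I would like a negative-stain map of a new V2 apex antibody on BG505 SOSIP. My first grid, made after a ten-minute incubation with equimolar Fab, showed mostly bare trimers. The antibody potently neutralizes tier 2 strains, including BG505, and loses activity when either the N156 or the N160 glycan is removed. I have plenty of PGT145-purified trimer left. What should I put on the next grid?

Use the same trimer with more Fab and a longer incubation. Bare trimers can mean that a V2 antibody needs the occluded-open state, but the clue for that is improved neutralization upon N156 loss. Yours requires N156, as canonical apex antibodies that favor closed Env usually do. Deleting the glycan would therefore work against you.

Try 10 µg of trimer with 36 µg of Fab in 100 µL overnight at 22°C. Dilute, fix for five minutes in 0.08% glutaraldehyde, quench with Tris, concentrate and stain. Classify as usual, allowing for just one Fab per trimer.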